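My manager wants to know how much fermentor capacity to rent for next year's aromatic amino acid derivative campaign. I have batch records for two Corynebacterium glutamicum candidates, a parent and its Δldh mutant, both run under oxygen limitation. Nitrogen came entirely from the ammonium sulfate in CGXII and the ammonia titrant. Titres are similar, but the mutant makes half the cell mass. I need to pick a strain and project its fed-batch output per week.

My forecast could favour the wrong strain if I treat halved growth as a fixed redox penalty. These batches lacked urea, which can lift Δldh biomass to around the parent's. Dividing titre by dry mass puts the mutant ahead, so it remains a candidate, though I should not promise double the output. The precedent is narrow, so I will request replicated runs of both strains with and without 5 g/L filter-sterilised urea. If growth recovers, I will size the rental from fed-batch titre, yield and volumetric productivity measured for both in that medium.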